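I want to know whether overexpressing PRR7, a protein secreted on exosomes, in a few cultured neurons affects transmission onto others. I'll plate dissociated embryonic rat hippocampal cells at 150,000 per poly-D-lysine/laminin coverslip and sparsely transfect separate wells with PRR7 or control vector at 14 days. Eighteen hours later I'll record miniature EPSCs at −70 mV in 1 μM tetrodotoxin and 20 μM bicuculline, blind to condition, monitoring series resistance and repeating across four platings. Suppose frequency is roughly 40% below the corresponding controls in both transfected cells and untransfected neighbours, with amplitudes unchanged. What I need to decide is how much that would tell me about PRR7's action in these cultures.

With spikes and GABA-A receptors blocked, miniature EPSC frequency mainly reflects the number of functional excitatory synapses on the recorded cell and their spontaneous release rate. Amplitude mainly reflects the postsynaptic response to each vesicle. Cells in a well share medium, while the separate control wells provide an unexposed baseline with the same transfection stress.

Could neighbours simply be receiving weaker input from transfected axons? Those axons would have to supply at least 40% of their events. With sparse transfection in a culture this dense, they should supply roughly a few percent, so even silencing them would fall well short.

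The result would therefore be good evidence that PRR7 overexpression reduces excitatory miniature transmission beyond the cells expressing it, within 18 hours and without a detectable change in quantal size. That fits a secreted signal causing fewer functional synapses or less spontaneous release. Synapse counts would help separate those two mechanisms, and transferring purified exosomes alongside exosome-depleted medium would test whether exosomes carry the effect.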